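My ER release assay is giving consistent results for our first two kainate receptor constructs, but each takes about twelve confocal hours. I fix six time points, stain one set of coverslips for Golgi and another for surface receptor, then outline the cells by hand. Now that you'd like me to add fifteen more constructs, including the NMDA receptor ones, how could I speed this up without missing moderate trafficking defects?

I'd screen by flow cytometry and save the confocal for hits. Stain live cells on ice in 96-well plates and measure surface to total signal within a matched expression window. Validate this on your two existing constructs first.

Use zero, half-maximal and plateau time points, with three independent transfections and wild type on every plate. The middle point best catches moderate delays. Run a full NMDA wild-type curve first, with antagonists to protect the cells, because its timing may differ.

Give hits and borderline constructs the six-point Golgi series. In HEK293 cells, though, GluN1/GluN2A can reach the surface without visible Golgi accumulation. This may vary between setups, so check wild type, and if only surface signal rises, compare those variants by surface staining at 60 minutes.

If flow isn't available, stain surface receptor, then fix, permeabilize and stain Golgi on the same coverslip. Either way, replace hand outlining with Cellpose, checked against your existing outlines.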